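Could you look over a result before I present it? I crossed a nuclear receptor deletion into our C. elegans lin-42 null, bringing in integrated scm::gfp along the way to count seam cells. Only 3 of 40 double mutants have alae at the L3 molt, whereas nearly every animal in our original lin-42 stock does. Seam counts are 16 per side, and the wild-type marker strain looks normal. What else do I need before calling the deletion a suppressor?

You need the double mutant without scm::gfp. That reporter alone can remove nearly all precocious alae from a lin-42 null, so it could explain your entire result. Your checks would miss this, because wild-type worms have no early alae to lose and suppressed mutants keep normal seam counts.

1. Assemble four strains: the lin-42 single mutant and the double mutant, each with and without the reporter.
2. Hatch them in parallel on uncrowded, well-fed plates, since starvation also suppresses the phenotype. Plate about five times what you intend to score to allow for larval arrest.
3. At the L3 molt, use DIC to classify alae as absent, partial or complete. About 20 animals per strain will reveal a gross effect.
4. Compare both the any-alae and complete-alae fractions by Fisher's exact test.

The marked and unmarked single mutants tell you what the reporter does. The two unmarked strains tell you what your deletion does, and your claim should rest on them. Keep the GFP strains for counting cells.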